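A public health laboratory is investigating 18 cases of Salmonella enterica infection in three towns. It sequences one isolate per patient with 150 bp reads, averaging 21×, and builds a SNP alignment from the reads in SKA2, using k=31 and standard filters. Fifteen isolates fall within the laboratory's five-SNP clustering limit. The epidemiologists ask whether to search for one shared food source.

**1. Why is it too early to accept this cluster?**

The distances are probably underestimates. K-mer coverage is at most 21 × (150−31+1)/150, about 17, and falls further when k-mers containing bases below Q20 are rejected. Each site must then reach the default count of five in most isolates. These compounding losses can hide well over half the SNPs.

**2. How should the analyst repair this?**

The analyst should plot the counts from `ska cov` at k=31, making sure to cover the lowest-depth isolates. The suggested cutoff guards against errors, while the valley in the histogram keeps more real sites. Rebuilding from reads with the chosen value, typically `ska build --min-count 3`, should bring recall to around 90%. Totals from `ska nk` should then approach genome size without clearly exceeding it.

**3. Could the original distances simply be doubled instead?**

No, because the expected losses come from simulated alignments, and real pairs may behave differently. The analyst must recompute distances, review missing sites and compare thresholds. If membership stays uncertain, assemblies, mapping or additional reads are needed. The report should specify depth and minimum count.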